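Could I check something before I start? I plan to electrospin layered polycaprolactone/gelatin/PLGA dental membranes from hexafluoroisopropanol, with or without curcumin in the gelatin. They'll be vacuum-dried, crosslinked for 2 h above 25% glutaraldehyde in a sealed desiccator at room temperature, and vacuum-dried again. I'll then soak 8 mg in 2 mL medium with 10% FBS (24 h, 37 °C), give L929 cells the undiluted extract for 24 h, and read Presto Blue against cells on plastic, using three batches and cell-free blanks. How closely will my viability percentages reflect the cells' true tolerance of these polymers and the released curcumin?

Glutaraldehyde vapour crosslinks gelatin through its amino groups, and an extract test exposes cells only to what leaves the mat and stays active in the medium. You have no quench step, so I'd wonder whether leftover aldehyde could pass for polymer or curcumin toxicity.

Vacuum drying should remove much of the free aldehyde, and you're extracting only 4 mg of mat per mL. If, as a rough guess, 0.1% of that mass leached as glutaraldehyde, you'd have about 40 µM. The medium's amino acids and serum proteins supply roughly 10 mM of amino groups, with 24 h at 37 °C to react before meeting any cells. Even ten times that residue would face a large excess, so the extraction itself acts as a quench.

Your percentages should therefore reflect tolerance of the membranes and released curcumin well, measured as metabolic activity at this extract strength. The blanks cover curcumin's background signal, and the identically crosslinked mats with and without curcumin isolate its contribution. Go ahead, taking 70% of control as the usual cytotoxicity threshold.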